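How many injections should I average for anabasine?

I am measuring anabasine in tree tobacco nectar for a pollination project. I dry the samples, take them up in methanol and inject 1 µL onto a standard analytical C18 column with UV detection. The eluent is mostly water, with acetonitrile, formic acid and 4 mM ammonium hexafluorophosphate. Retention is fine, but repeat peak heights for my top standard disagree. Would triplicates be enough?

Data like yours can arise when a protonated base is held on C18 by a dilute chaotropic anion. Each injection delivers strong solvent and analyte with no hexafluorophosphate, which may upset the local equilibrium. The mechanism is unsettled, but peaks can deform differently each time, even with injections under 0.1% of the void volume. Averaging will not repair that.

Raise the salt to 20 mM in the aqueous component, starting with 5% acetonitrile and 0.1% formic acid throughout. Since you already dry the nectar, redissolve it in mobile phase, and prepare standards to match. If you must keep low salt and methanol, try 0.5 µL.

Those amounts come from nicotine, so check them for anabasine. Overlay about six injections at your highest concentration, using the actual solvent and volume, and inspect width, tailing and shoulders along with area. If they still differ, compare methanol with mobile phase at equal load, then change the volume while holding mass constant. Distortion that follows methanol volume implicates the solvent, whereas distortion that persists regardless suggests overload.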